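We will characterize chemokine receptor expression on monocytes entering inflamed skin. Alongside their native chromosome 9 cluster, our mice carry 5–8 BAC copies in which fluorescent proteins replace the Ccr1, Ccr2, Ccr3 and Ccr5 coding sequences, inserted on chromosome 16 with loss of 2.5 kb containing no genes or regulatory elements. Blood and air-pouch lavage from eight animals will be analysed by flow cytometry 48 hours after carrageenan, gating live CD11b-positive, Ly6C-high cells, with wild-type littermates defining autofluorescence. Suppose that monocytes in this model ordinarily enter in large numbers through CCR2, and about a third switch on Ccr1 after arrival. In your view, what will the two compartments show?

A BAC reporter carries the genes' surrounding regulatory DNA, so each fluorescent protein is made when the corresponding receptor gene is active. Could 5–8 extra copies alter recruitment itself? That would require them to change receptor supply or disrupt a relevant gene. These copies encode fluorescent proteins in place of the four receptors, the native cluster is intact, and the insertion removes nothing functional. Monocytes should therefore migrate normally, with the extra copies mainly adding brightness.

In blood, nearly all Ly6C-high monocytes should be positive for the Ccr2 reporter, with few expressing the Ccr1 reporter. The lavage should contain abundant monocytes that are still Ccr2-reporter positive, with roughly a third also positive for Ccr1. Forty-eight hours allows ample time for fluorescence to develop in all but the newest arrivals. The supposition does not fix Ccr3 or Ccr5, although Ccr3, chiefly an eosinophil receptor, should be essentially absent. The defining difference will be a substantial Ccr1/Ccr2 double-positive population in the pouch that is scarce in blood.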